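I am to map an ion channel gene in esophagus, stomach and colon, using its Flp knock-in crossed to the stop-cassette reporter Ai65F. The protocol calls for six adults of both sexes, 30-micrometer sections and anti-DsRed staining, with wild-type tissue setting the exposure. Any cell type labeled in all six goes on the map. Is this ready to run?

Nothing here measures the reporter in its off state, since wild-type mice lack it altogether. Things described as inactive often work a little, and a sensitive readout can make that look like full function. I remember that a crippled biotin-synthesis enzyme, if overproduced, still lets bacteria grow, because they need only traces of the vitamin.

My supposedly dead component is the unrecombined reporter, and my sensitive readout is the antibody. Any output would add false entries to the map, and agreement among six mice wouldn't expose it.

Ai65F can in fact make real tdTomato, animal after animal, in vessels of the gut, trachea and bladder without Flp. The reason is unknown. So I'll add reporter-only mice for all three organs, matching copy number, staining and exposure. Red vessels will count as probable background, and I won't invoke current or embryonic expression unless they depend on Flp. I'll also check unlabeled cells for transcript, tissue by tissue, because good coverage in one place can coexist with mostly missed cells in another.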